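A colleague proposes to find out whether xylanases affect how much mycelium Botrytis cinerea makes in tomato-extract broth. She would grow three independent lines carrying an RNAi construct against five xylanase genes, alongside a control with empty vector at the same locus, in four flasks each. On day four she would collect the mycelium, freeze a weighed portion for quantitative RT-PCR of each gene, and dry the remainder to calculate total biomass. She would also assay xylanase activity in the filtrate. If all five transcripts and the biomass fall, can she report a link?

A hastily reported result can credit a phenotype to five silenced genes when some are still active. That danger arises when knockdown is checked in one setting and the phenotype is scored in another. In B. cinerea, a construct that silences five xylanase genes in tomato-extract culture silences only three in tomato leaves, where the other two exceed wild-type expression.

Her RNA and biomass, however, both come from the same flasks on day four. Whether silencing shifts with the medium alone or with age as well, her measurements describe the very mycelium she weighs. The culture screen is enough.

She should analyze it as usual. For each gene, she subtracts the mean quantification cycle of stable reference genes from the target's to get ΔCq, then subtracts the control's ΔCq to get ΔΔCq. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCq). The filtrate assay shows how much enzyme activity remains.

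If every transcript falls and the independent lines agree on lower biomass, she can report that link for this broth. The plan should go ahead unchanged.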